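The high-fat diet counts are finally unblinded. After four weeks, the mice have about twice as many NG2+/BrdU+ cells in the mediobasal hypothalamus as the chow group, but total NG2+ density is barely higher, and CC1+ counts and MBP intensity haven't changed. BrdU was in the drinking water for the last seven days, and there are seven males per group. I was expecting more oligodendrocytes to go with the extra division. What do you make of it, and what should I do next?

My best bet is faster turnover, with extra cells being made and lost at about the same rate. Either the new OPCs die, or they differentiate and replace oligodendrocytes that are being lost. OPCs regulate their density tightly, so doubled labeling with little expansion is plausible.

However, you haven't ruled out extra oligodendrocytes. The labeled cells are at most a week old, which is early for many to become CC1+, and a small addition would disappear in the existing pool. MBP intensity is less sensitive still. The other possibility is that some labeled cells are pericytes or microglia and macrophages, which can express NG2 and may respond to the diet. Dividing microglia can stay branched, so shape won't tell you whether they contribute here.

Start with spare sections. Stain NG2, BrdU and Iba1 together in both groups, check in confocal stacks which markers surround each nucleus, and recalculate the increase without Iba1+ cells. Stain BrdU with PDGFRα and Olig2 or Sox10 to confirm identity. If the increase holds, count BrdU+/CC1+/Olig2+ cells and look for newly differentiating cells with BCAS1 or Enpp6 in situ. More of those would point to increased differentiation, while no increase would favor OPC loss or stalling. Cleaved caspase-3 is worth adding, but a negative means little because dying cells clear quickly.

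Score the median eminence separately from the arcuate nucleus, keeping mouse as your n. Its oligodendrocytes turn over unusually fast, and pooling could hide a local change. Check water intake if you recorded it, since diet alters drinking and therefore BrdU dose. Ki67 gives you an independent check on proliferation.

For the next cohort, repeat the labeling, then take half the mice immediately and half after a four-week chase on the same diets. Loss of labeled lineage cells suggests death, persistence as OPCs suggests self-renewal without differentiation, and more labeled oligodendrocytes with a flat total suggests replacement. If it looks like replacement, Pdgfra-CreER fate mapping is then worth the expense. For now, I'd report more proliferating NG2+ cells, which may include OPCs and microglia, without a detectable net gain in oligodendrocytes.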